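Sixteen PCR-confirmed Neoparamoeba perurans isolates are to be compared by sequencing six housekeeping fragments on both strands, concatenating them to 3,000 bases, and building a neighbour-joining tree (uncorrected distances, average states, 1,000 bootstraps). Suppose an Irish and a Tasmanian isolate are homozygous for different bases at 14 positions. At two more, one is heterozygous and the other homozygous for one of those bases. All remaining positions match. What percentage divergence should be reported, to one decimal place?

An uncorrected distance is the number of differences divided by the number of positions compared. The 14 positions where the isolates are homozygous for different bases each count as one difference. With average states, a heterozygous position is averaged over its two bases, so A/G against A counts as half a difference. The two such positions add one in total, giving 15 differences in 3,000 bases.

Could another treatment of the heterozygous sites change the figure? Dropping them gives 14/2,998, and treating them as matches gives 14/3,000, both about 0.47%. Counting them as full differences gives 16/3,000, or about 0.53%. Coding could matter if heterozygous sites made up much of the variation between these isolates, but there are only two, and every option rounds to the same value at the precision requested.

The divergence between the Irish and Tasmanian isolates is therefore 15/3,000 × 100, reported as **0.5%**.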